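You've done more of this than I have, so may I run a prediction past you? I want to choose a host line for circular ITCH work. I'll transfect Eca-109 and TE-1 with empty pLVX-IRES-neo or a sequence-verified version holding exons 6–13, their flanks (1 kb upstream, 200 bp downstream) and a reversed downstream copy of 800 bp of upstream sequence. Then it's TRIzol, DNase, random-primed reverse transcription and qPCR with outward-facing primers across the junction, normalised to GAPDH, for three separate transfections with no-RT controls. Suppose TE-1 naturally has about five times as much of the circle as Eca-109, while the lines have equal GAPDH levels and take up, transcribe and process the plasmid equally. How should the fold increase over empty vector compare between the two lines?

Your primers see the same junction whether the circle comes from the chromosome or the plasmid, so the signal after transfection is the sum of both. Equal uptake, transcription and processing mean that each line gains the same absolute amount. If Eca-109 starts at 1 and the plasmid adds P, its fold increase is 1 + P. TE-1 starts at 5, so its fold increase is 1 + P/5.

One concern is that the construct could yield linear RNA containing the junction, through trans-splicing or transcription running round the plasmid. Neither DNase nor no-RT controls would exclude that. It could overstate how much true circle you make, but with equal processing it adds equally to P in both lines and leaves the comparison intact. An RNase R check is worthwhile before functional work. Plasmid DNA itself is a small concern, since it lacks the joined junction and your controls cover it.

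Expect the larger fold increase in Eca-109, with the increase above baseline, meaning fold minus one, about five times that in TE-1. For illustration, adding 50 units would give 51-fold in Eca-109 and 11-fold in TE-1, while adding 5 would give 6-fold and 2-fold. The ratio of the fold values approaches five only when overexpression is strong. Eca-109 is therefore the better host for gain-of-function contrast because its baseline is lower, although TE-1 will still contain slightly more total circle and is the more natural choice for knockdown.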